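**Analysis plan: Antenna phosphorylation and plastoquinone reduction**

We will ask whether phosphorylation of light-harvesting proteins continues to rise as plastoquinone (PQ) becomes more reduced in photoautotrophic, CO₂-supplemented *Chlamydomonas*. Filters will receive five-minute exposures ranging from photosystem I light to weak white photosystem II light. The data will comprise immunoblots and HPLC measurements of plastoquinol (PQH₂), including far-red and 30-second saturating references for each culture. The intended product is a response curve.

Before fitting any curve, we will establish whether our most reducing exposure exceeds the saturating reference. Each replicate will supply two filters with matched handling time, one for that five-minute exposure and one for saturation. Consistently greater reduction in the former will rule out treating the reference as maximal.

This step is needed because weak white light favoring photosystem II reduces approximately two-thirds of total PQ in such cells after five minutes. The reference reduces approximately half, even when PQH₂ oxidation is inhibited with DBMIB. Assigning 100% to everything at or above it would stack distinct samples at one position and distort the end of the curve that interests us.

As an initial remedy, we will try F = PQH₂/(PQ + PQH₂) as the primary predictor. It is unaffected by the references, although it does not single out photoactive PQ. The secondary predictor will be 100 × (F − F_ox)/(F_red − F_ox), where the subscripts denote the far-red and saturating references respectively. Observations beyond 100% will enter that fit at their full value.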